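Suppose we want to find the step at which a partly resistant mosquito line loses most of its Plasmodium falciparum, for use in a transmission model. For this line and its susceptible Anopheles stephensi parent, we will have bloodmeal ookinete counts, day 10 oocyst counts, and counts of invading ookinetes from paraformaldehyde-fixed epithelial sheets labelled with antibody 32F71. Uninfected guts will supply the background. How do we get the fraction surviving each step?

Let B, E and O be the mean numbers of bloodmeal ookinetes, invading ookinetes and oocysts. Entry is indexed by E/B and later survival by O/E. These are only indices, because each dissection is a snapshot.

A sheet, however, yields S = dE + b, where d is the fraction detected and b is background. Uninfected guts have E = 0, so they measure b and say nothing about d.

For 32F71 on paraformaldehyde-fixed sheets, d is about zero, and heavily infected guts look empty. This rests on one protocol, and the reason is unknown. Substituting S for E would wrongly assign all the loss to entry.

Testing d requires guts where E is positive. Process infected parent mosquitoes identically at 24–32 hours, beside uninfected ones, and keep some until day 10. Stained ookinetes within the epithelium, with blank controls, validate the protocol. Blank sheets with many oocysts show detection failure. If both are blank, repeat the feed.

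Until the stain passes, obtain E from complete 2 µm Giemsa-stained serial sections, counting each ookinete within the epithelium once, and give the model those counts.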